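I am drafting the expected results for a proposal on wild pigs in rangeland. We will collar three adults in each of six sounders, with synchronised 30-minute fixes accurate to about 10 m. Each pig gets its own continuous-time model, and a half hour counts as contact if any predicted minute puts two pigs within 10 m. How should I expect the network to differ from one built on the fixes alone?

You are changing two things: how often you look, and where each individual is taken to be. Looking more often can only add encounters. Re-estimating each position on its own can also remove them, especially when the cutoff is about the size of the error.

Pigs from different sounders have few recorded contacts, so expect mostly new links there. Sounder-mates have many, and their rates can fall, probably because separately smoothed tracks slip a few metres apart. Your any-minute rule is no guarantee, since successive predictions are so alike that a gap can last the whole window. A fall could then be mistaken for proof that raw fixes exaggerate sociality.

Write that you expect more connected pairs, but that rates within sounders may go either way, with losses possibly exceeding gains. Promise a pair-by-pair comparison of raw and interpolated daily rates, giving the numbers gained, lost, raised and lowered within and between sounders. Include reruns at 5 and 15 m, and an inspection of fitted separations at recorded contacts. State that raw rates will accompany interpolated ones wherever sounder-mates' contacts are erased.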